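Cloud-point extraction is meant to gather drugs from plasma into a small volume of detergent. You pour off the water and measure what remains. With plenty of ammonium acetate, though, a second watery layer can sit beneath the detergent. It stays in the tube and gets recorded as extract.

Calipers on a mouse's cheek have a similar weakness. Their jaws close around muscle as well as tumor, so an animal with almost no tumor can be assigned a respectable volume, however often you measure. In both cases, we have named a mixture after one ingredient.

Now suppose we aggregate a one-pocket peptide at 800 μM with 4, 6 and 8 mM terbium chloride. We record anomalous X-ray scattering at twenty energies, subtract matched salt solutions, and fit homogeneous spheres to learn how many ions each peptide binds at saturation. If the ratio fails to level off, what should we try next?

Before extending the titration, ask what is being counted. The signal covers everything of one kind inside a boundary, and such a total exceeds the part we want whenever something else shares the space.

Our boundary is the aggregate. Bound terbium corresponds to the detergent or the tumor, and surplus terbium chloride, which probably accumulates inside, to the water or muscle. The blank has no aggregates in which salt could gather, so we could mistake that salt for extra binding sites.

A homogeneous fit credits every ion to the peptide and can overestimate binding roughly tenfold. So refit next. Give the sphere a peptide–terbium phase, a separate terbium chloride phase and water, fit the nonresonant, cross and resonant terms together, and take the ratio from the peptide phase alone. Unlike layers in a tube, these phases are intermixed, and scattering cannot divide them uniquely. Keep densities plausible, then wash a pellet and measure its metal by ICP-OES and its peptide by ultraviolet absorbance.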